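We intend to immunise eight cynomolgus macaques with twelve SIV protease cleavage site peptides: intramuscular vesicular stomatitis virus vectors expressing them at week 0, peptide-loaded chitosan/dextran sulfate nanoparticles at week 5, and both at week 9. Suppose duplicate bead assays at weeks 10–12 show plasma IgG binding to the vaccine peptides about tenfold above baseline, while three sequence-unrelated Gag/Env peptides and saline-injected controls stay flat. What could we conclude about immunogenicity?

A bead assay reports IgG retained on a peptide-coated surface, so the first question is whether anything besides peptide recognition could raise that signal tenfold. Viral vectors and nanoparticles can stimulate antibodies to their own components and cause some polyclonal activation, which might increase background binding. Saline controls alone would not exclude this, because they receive neither carrier. However, general stickiness or antibodies to the bead surface should also raise the signal on the three unrelated peptides in the same plasma. Those stay flat, and a tenfold rise in total IgG is implausible in any case.

A narrower possibility is that antibodies to VSV, chitosan or dextran sulfate happen to cross-react with the vaccine peptides. That could conceivably affect an individual peptide, but it would have to occur across several different sequences while sparing all three controls. The carriers are not on the beads, so this is a much less likely explanation than a response to the peptides actually administered.

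Naturally occurring peptide-binding antibodies could also give a signal, but comparison with each animal's baseline accounts for them, and the flat saline group argues against drift or a shared environmental exposure. If the vaccine had induced no peptide-specific antibody, the vaccine beads should have stayed near baseline along with the control beads. Instead, the rise is selective and appears one to three weeks after the last boost, when a recall response is expected.

The supported conclusion is that the combined regimen is immunogenic, inducing systemic IgG specific for the vaccine peptides. The tenfold figure describes assay binding and need not equal a tenfold change in titre. These data do not separate the contributions of vector and nanoparticles, or establish recognition of native viral precursors, mucosal or T cell responses, durability or protection.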